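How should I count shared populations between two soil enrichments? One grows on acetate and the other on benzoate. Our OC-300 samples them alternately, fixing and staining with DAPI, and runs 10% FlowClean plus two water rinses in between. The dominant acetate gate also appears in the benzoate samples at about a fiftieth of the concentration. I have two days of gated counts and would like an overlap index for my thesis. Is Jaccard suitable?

A fiftieth is 2%, and you see it directly after the acetate sample has used the same tubing. That is the size of ordinary carryover, yet Jaccard would count the gate as fully shared.

Your 10% wash also puts the gates themselves in doubt. At that strength or neat, FlowClean can alter DAPI patterns despite two rinses, probably by lingering into the next incubation. Going neat would not rescue you either, as it barely outperforms water at removing cells.

Remeasure using 1%, made from 4 mL FlowClean and 396 mL ultrapure water. Clean the complete path, cytometer connection included, after each sample and rinse twice with ultrapure water. Around 1–4% will still carry over, so a 0.1% presence cutoff would be far too low.

This wash is not established for soil enrichments. Estimate your own carryover from about ten fully stained sample and water pairs, as 100 × blank concentration / preceding sample concentration, and check patterns against water-only washing and manual preparation. Count that gate as shared only if it also appears in hand-prepared benzoate samples measured after a clean blank. Then calculate Jaccard.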